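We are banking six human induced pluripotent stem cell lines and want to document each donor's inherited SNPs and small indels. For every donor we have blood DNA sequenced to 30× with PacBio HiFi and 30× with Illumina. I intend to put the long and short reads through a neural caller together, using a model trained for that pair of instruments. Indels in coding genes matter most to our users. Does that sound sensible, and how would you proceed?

Yes, call them together. Mixing platforms backfires when noisy long reads, such as shallow R9.4.1 Nanopore, cloud adequate short-read evidence with conflicting indels in repeats. Your long reads are HiFi at good depth, so that source of noise is absent. Adding Illumina to HiFi should help, perhaps halving the remaining indel error.

Confirm the aligned depths, then run your model as planned. Alongside the donors, process a reference sample with known genotypes that was left out of training, downsampled to 30× on each platform. Call it with HiFi only, Illumina only and both, and take the better single-platform result as the baseline.

Assess SNPs and indels separately across the genome, in coding regions, and in homopolymers, tandem repeats and duplications. If (1 − joint F1)/(1 − baseline F1) comes out below one for the variants your users need, release the joint calls. Not every lab sees the same benefit, so this routine control is how you establish it for your own pipeline.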